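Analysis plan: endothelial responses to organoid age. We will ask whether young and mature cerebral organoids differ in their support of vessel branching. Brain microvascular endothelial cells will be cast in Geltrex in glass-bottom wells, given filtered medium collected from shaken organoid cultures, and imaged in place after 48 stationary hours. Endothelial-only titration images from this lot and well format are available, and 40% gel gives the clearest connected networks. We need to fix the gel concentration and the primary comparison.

We will use 40% Geltrex, as the titration indicates. Such a titration misleads when gel serves as a temporary carrier around an organoid, because the cells go on to form networks on the tissue and the floating droplet has to withstand shaking. That setting calls for starting at 80%. Our endothelial cells receive only filtered medium and stay in a supported, stationary gel, so the titration already represents the assay.

Every well will receive two parts Geltrex to three parts cold cell suspension, at the titration's final cell density. Wells will be randomized to young-organoid medium, mature-organoid medium or unconditioned medium, with the base medium and conditioning time matched.

The primary outcome will be junction density at 48 hours, scored blind. Coverage and free ends will be secondary outcomes. We will average fields within wells and wells within each differentiation, then report the paired difference between ages with a 95% confidence interval. Any detached gels will be reported by group. Conclusions will be limited to network shape in gel.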